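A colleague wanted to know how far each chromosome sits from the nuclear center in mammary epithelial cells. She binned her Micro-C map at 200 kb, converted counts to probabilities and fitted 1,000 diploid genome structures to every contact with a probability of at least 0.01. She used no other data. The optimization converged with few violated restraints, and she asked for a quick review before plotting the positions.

Rare contacts between chromosomes are so numerous that together they determine where chromosomes sit. Her cutoff removes most of them, and satisfied restraints reveal nothing about omitted ones. She should lower the interchromosomal cutoff in stages to about 0.002, reassigning contacts and reoptimizing each time. Even 0.008 discards too much, since contacts found in just two or three structures still matter collectively. The target rests on idealized Hi-C simulations, so she should confirm it by rebuilding a known population from its simulated map, then check her positions against imaging.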